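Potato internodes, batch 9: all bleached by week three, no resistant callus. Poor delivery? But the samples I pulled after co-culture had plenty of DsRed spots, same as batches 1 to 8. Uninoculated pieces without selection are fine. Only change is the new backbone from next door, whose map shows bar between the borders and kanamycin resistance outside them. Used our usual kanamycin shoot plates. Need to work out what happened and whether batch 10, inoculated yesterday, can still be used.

I used the wrong selection. Only bar goes into the plant, and the kanamycin resistance outside the borders is for the bacteria, so my plates killed transformed cells along with the rest. The normal DsRed says delivery was fine. Batch 10 should be usable because it's still in co-culture.

1. Today I'll confirm with next door that there's no nptII in the T-DNA, and borrow some phosphinothricin (PPT, glufosinate).
2. I'll pour our shoot medium without kanamycin, keeping the usual antibiotic against Agrobacterium and adding filter-sterilised PPT after cooling. About 2 mg/L is a reasonable start, unless they have a dose for our cultivar.
3. After the normal co-culture, I'll split batch 10 across 1, 2 and 4 mg/L and transfer every two weeks. Uninoculated internodes on 0, 1, 2 and 4 mg/L will show the lowest dose that stops regeneration.
4. If the PPT is late, the pieces can wait up to a week on medium with only the anti-Agrobacterium antibiotic.
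5. At three to four weeks I'll look for growing DsRed callus, then later root shoots on PPT and confirm bar by PCR.

Batch 9 is fully bleached, so I'll discard it and repeat. If PPT selection proves troublesome, I can move the insert into our old backbone.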